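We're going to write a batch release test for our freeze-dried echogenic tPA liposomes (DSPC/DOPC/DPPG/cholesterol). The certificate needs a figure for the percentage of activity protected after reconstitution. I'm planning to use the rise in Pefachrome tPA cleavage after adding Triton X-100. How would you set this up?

Shielded tPA can already cleave Pefachrome before lysis, so that rise undercounts it. Measure rates with buffer (A), excess PAI-1 (B), Triton (C), and Triton then PAI-1 (D), alongside matched free tPA. Require near-complete inhibition of free tPA and D; B then measures shielded activity.

Lysis gains differ by laboratory, so check yours after dividing C by free tPA's C/A. If corrected C clearly exceeds A, first try the unvalidated 100 × [1 − (A − B)/corrected C]. Otherwise, certify **100 × B/A**, listing 100 × D/C as background.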